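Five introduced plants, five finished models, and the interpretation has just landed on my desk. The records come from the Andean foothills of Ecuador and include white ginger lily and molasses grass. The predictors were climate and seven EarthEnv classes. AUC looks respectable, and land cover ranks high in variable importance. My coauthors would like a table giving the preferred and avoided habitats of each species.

What does a forest value of 40 actually tell me? This product merges several classifications, so it could mean some forest or a dispute about whether there is any. Disputes scatter the score among classes. If I read the curves as responses to percentage cover, plants in badly mapped country could appear to dislike every habitat.

First I'll put the direction of each important class response into one table for all five species. If forest, herbaceous vegetation and cropland all go down and nothing goes up, I should be suspicious.

Next comes the decisive check. For each pixel I'll compute certainty, C = max(p1, ..., pK), from the class scores. Open water stays out, but the land classes we discarded go back in. Otherwise a confidently mapped pixel of a discarded class would look uncertain.

I'll display C next to each suitability map and plot its distribution at presences and background points. With no established cutoff, the background is my yardstick. I'll look hardest at cloudy, rugged slopes, where source maps tend to struggle.

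A species found at high C that responds positively to a sensible class worries me less. For one whose suitable sites have low C, my entry will read, "Predicted suitability is concentrated where land cover is uncertain, and habitat preference is unresolved."

I mustn't substitute "prefers edges". True mosaics, vegetation matching no class and plain errors leave the same signature. Only field observations or independent, sharper imagery can separate them. A Shannon index from these layers would rise with disagreement too.

Finally, I'll refit with climate alone, and with productivity or canopy structure in place of land cover, comparing predicted area, overlap and AUC. Our present AUC and importance rankings don't establish that the layers represent habitat. The replacements are unproven too, and productivity may partly repeat climate. Until someone checks on the ground, I won't know how large any bias is.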